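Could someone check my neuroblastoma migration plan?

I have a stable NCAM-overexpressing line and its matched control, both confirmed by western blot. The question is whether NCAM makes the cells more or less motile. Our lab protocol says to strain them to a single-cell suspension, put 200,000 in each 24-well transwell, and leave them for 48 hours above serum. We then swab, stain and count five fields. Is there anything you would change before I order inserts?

Best answer: Make your main condition 20,000 cells per insert and fix much earlier. NCAM is an adhesion molecule, and 200,000 cells that are 15 µm across will blanket a 0.33 cm² membrane. Straining does not stop them sticking together again once they land. The more adhesive line can then stay on top and score as slower even if its individual cells are faster.

Keep 200,000 as a parallel condition. Pilot both lines at 4, 8 and 16 hours, adjusting as needed and staying under their doubling time. Look at the upper surface before you swab, and pick the first time with countable migration at which both sparse lines are still mostly single cells. If few have crossed, count the full membrane and add inserts before raising cell number or duration.

Work out NCAM ÷ control for each density at matched times. Similar ratios make crowding an unlikely explanation. If the ratio shifts or crosses one, report the two separately and use the sparse value for individual motility. Evidence for outright reversal is limited, so let this comparison tell you whether your line is affected.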